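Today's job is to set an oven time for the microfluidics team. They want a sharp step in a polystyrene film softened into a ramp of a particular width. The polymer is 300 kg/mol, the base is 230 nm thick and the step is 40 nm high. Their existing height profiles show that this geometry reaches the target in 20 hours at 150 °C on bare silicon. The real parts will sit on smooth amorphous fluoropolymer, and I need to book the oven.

Most people would reuse the 20 hours, perhaps trimming it for a few tens of nanometres of slip. That would overshoot, because such small slip lengths belong to short chains.

Above roughly 100 kg/mol, polystyrene levelling on this coating has a slip length b near 300–350 nm. The plateau scales as monomer size times monomers between entanglements: b* = aNe/n = 0.3 nm × 517/0.45 ≈ 345 nm, where n is a fitted measure of chain adsorption. Dewetting values would be much too large for this gentle flow.

My base plus half the step is h₀ = 250 nm. The speed-up is F ≈ 1 + 3b/h₀ ≈ 5, so I should book about **four hours**. Width grows as t^(1/4), so 20 hours would make the ramp about 50% too wide.

Before committing the parts, I will anneal matching silicon and fluoropolymer samples together. Silicon fixes the ratio of surface tension to viscosity, leaving only b to fit on the coating. I will then update F and the booking.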